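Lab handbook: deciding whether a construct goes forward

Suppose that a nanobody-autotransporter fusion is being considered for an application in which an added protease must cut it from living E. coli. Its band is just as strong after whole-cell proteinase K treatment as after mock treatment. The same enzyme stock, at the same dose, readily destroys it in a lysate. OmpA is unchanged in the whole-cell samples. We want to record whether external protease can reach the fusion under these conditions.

Record the fusion as inaccessible to external protease under these conditions. No SurA blot is needed.

1. Ask whether there is any loss to explain. Extra controls matter when a fusion band shrinks, because in MC1061 expressing nanobody-autotransporter fusions, whole-cell digestion can take nearly half of periplasmic SurA while hardly touching OmpA. Loss then has to clearly exceed SurA's, with surface staining to confirm it. Here the band has not shrunk. Any leakage could only add to digestion, so it cannot account for a fusion that survives.

2. Note the lysate result in the record. It shows that the enzyme works and can cut this protein, which makes survival in whole cells informative.

3. Quantify the existing mock and digested lanes as usual, using equal cell equivalents and unsaturated bands, so that the entry has a number behind it.

4. Give the dose, time and temperature with the conclusion, since accessibility under those conditions is what was tested.

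5. Set this construct aside and move to the next candidate.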